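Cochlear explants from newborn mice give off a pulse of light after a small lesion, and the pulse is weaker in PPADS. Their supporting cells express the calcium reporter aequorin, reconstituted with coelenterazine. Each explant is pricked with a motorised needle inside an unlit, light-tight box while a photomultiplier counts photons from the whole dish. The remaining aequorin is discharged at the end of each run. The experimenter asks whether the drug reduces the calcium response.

Read the pulse as calcium and compare treatments as usual. Under two-photon excitation, detected light comes from both indicator and tissue, and injured cochlea can brighten by itself, making indicator-negative controls necessary. This box is unlit, so nothing excites tissue fluorescence and that term is zero.

What remains is dark counts plus aequorin emission. Subtracting dark counts leaves L = kN, where N represents unspent aequorin and k rises with calcium. Obtain N by summing all subsequent corrected counts, including the final discharge. Then compare peak k = L/N between treated and untreated explants.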